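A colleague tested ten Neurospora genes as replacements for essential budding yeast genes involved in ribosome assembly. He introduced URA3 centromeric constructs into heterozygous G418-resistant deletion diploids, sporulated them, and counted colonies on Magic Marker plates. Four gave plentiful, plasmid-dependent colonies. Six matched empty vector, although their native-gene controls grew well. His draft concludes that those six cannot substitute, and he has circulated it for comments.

The four positives can stand, but the six rejections are premature. This plating can overlook something like a third of true complementation, including partial rescue and sometimes rescue by the native gene. Your healthy controls establish only that strong rescue was visible.

Please dissect tetrads for all six, with both controls, on nonselective medium. Begin with twenty apiece and keep going until about fifteen wild-type spores carry the plasmid. Wait a week, then replica-plate. Any survivor that resists G418, grows without uracil, and fails on 5-FOA counts as rescued, even a tiny third colony. Do not require four survivors, because some spores never receive the plasmid.

Recurring rescued spores mean complementation, which is partial if they are consistently smaller than native-rescued ones. Reject a gene only if none appear and the native control rescues. If that control fails, or empty-vector deletion spores live, write "unresolved."

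The miss rate is loosely established and findings elsewhere are mixed, so list plating and dissection separately and see how often they disagree here.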